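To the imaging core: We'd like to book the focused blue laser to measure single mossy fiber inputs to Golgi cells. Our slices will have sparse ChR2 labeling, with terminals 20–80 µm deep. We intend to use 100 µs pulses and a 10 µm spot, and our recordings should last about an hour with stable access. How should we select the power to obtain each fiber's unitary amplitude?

Reply: Users usually fear exciting several fibers together, but sparse labeling and your small spot should let you find isolated terminals.

The harder issue is that your trigger acts at the place where the response is generated. In that arrangement, just enough stimulus to get something may be too little to get the normal output.

If you followed electrical practice and aimed for 50% failures, the terminal would probably depolarize slowly and admit less calcium. Successes at this synapse can then be late, erratic in timing and only about 40% of their proper size, so your fibers would look misleadingly weak. Nor would one setting serve throughout, since the energy required can differ twentyfold, probably with depth and expression.

Please allow time to calibrate every terminal, because release evoked this way need not be all-or-none. Experience elsewhere is mixed, and calibration will show whether it applies to your slices. Start below threshold and increase the energy, recording 80–100 trials at each level. Detect events for at least 10 ms after the flash, and graph failure rate, success amplitude, latency and jitter individually. Use the lowest energy on the plateau of amplitude and failures, where latency should be about 1–2 ms. Going much higher only enlarges the activated area. Finally, at your chosen energy, translate the spot in 2 µm increments and accept sites whose responses disappear within about 10 µm.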